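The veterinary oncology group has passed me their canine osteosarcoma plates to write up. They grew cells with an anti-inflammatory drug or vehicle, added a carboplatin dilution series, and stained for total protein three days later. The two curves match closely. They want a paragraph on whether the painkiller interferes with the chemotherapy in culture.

I should get a five-day exposure before reassuring them. Carboplatin-damaged cells may linger and stain like survivors, so closely matching early curves could conceal considerable protection. I'll request parallel 72-hour and 120-hour plates in three independent runs, with extra low doses and room for controls to keep growing. After normalizing each condition to its own carboplatin-free wells, I'll compare IC50(painkiller)/IC50(vehicle) between times. I'm extrapolating from limited evidence in human cells, and the late plates will check that. Meanwhile, my paragraph can only say that no interference was detected at three days.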